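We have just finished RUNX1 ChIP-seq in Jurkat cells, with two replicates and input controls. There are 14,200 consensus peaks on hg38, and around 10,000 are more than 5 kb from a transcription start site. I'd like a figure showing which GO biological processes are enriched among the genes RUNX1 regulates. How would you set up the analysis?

The standard move is to hand each peak to the nearest gene, which goes wrong whenever an enhancer acts beyond its neighbor. With 10,000 distal peaks, that could obscure whole processes. Enhancer-gene links help, provided you keep the peaks they fail to cover. A missing link often means only that nobody has recorded it, so filtering on links costs you real signal.

First, assign your roughly 4,200 promoter peaks to their nearest genes. Omit them only for a panel specifically about distal regulation.

Second, define enhancers from DNase sites and CAGE data pooled over cell types, removing sequence within 5 kb of start sites. Preserve the original edges. Enlarging enhancers to 1 kb often does damage and seldom pays off.

Third, take the union of direct ChIA-PET contacts, CAGE expression correlations and DNase signal correlations, permitting multiple targets. The first two are the most useful, and you don't need Jurkat-specific loops.

Fourth, and most important, assign each still-unlinked peak to the gene with the nearest start site. The map should span the genome and account for all 14,200 peaks.

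Fifth, supply that map to Poly-Enrich to correct for each gene's assigned length, and plot terms with FDR < 0.05.

Finally, score both this map and a nearest-gene version at that threshold. Positives are RUNX1's own biological process terms containing 15–2,000 genes. Negatives are an equally large, size-matched sample excluding their close relatives. Calculate F1 = 2TP/(2TP + FP + FN) and take the mean of ten samplings. A formal comparison needs additional factors, a paired Wilcoxon test on the same peak sets, and held-out confirmation.

Expect a clear advantage for distal peaks alone and a slighter one overall. The score is a proxy that favors coverage, and the map admits extra false links, so don't label individual genes as proven targets.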